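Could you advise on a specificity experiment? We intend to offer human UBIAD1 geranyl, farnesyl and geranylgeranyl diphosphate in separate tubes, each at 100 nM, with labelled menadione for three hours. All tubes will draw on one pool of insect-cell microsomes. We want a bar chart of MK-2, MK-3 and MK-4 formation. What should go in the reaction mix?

Differences in expression would ordinarily be the first concern, but a single microsome pool removes them.

Your chart will, however, reduce each substrate to one number from one mixture. When substrates respond differently to something in that mixture, their ratio describes the recipe as well as the enzyme. Here the ingredient is magnesium, which most people add to prenyltransferases automatically. Plenty of it would make UBIAD1 look fonder of short donors.

In such microsomes, MK-4 formation peaks with no added Mg²⁺ and declines toward 30 mM, whereas MK-2 and MK-3 formation increase. Not every lab sees this, so establish it for your material.

Use 100 mM Tris-HCl with 1 mM DTT, starting at pH 8.5 and verifying that optimum. Test every donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Then draw two charts, one for a common buffer and one for each donor's best condition, and label every bar with its magnesium concentration.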